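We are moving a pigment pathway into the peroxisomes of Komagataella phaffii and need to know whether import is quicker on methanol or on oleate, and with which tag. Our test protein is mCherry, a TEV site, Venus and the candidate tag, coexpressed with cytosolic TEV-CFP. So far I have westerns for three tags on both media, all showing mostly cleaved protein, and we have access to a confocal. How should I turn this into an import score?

Score where the mCherry ends up in live cells, rather than how much reporter is intact. Cleavage before import strands mCherry in the cytosol, while cleavage afterwards leaves it in the peroxisome. Those events give identical bands. Since peroxisomes accept folded complexes, TEV probably enters attached to its substrate and goes on cutting, so a western can make fast and slow tags look equally poor, however well you quench it.

That route of entry has not been shown directly. You can check your own strains by asking whether much more mCherry is peroxisomal than the intact band would allow.

1. Prepare controls. Without protease, mCherry should be punctate, and a cytosolic pool means incomplete or saturated import. Without a tag, it should be diffuse.

2. Try several protease promoters and select a level that leaves measurable red signal in both compartments. Verify matching with CFP, especially between media.

3. Collect confocal stacks with a 100× objective, identical settings and no saturated pixels.

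4. Draw peroxisome masks from Venus, which retains the tag whether or not it is cut.

5. Subtract background and calculate B, the mean mCherry brightness in peroxisomes divided by that in the cytosol.

6. Estimate v, the peroxisomal fraction of cell volume, separately for each medium. Multiply mean peroxisome volume by the number per unit cell volume. Do not borrow the 0.0085 used for glucose-grown budding yeast, because both your media expand the compartment.

7. Convert concentration to amount with f = Bv/(Bv + 1 − v). For illustration, B = 10 gives about 9% imported if v is 0.01, but about 53% if v is 0.1.

At matched protease, higher f indicates faster import. Absolute values are approximate, because small peroxisomes blur and the formula counts everything else as cytosol. Tag rankings at a shared v are therefore firmer than comparisons between media.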